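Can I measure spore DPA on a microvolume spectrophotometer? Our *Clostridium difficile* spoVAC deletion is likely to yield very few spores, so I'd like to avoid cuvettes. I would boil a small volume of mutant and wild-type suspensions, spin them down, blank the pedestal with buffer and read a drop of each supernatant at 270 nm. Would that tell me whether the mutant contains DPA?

Not by itself. Supernatants from spoVAC spores can absorb strongly at 270 nm without boiling, despite the spores having almost no DPA. A pedestal reads that background just as a cuvette does.

Split each preparation equally, boil half for an hour and hold half at 37°C. Spin, read both and subtract unboiled from boiled, keeping the raw numbers. Then test the same supernatants with and without terbium chloride in a fluorometer (excitation 270 nm, emission 545 nm). This eliminates the false signal, so let the terbium comparison with wild type decide.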